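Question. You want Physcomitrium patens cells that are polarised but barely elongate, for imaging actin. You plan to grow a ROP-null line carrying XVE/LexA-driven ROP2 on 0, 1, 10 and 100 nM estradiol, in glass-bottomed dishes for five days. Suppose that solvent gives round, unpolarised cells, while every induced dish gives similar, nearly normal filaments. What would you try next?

Model answer. Promoter leakiness is the obvious worry, but the solvent cells keep the null phenotype, so leakage cannot account for the filaments.

More telling is that the entire change falls between zero and the first dose. Whenever a series begins above the responsive range, a graded system looks like a switch. Here the unsampled interval is 0 to 1 nM, and calling the line all-or-none would mean discarding material that may provide exactly the cells required.

For unknown reasons, ROP2 rescue can run its whole course within that interval, with twofold steps producing different states. I would therefore test 0, 0.02, 0.07, 0.2, 0.4, 0.6 and 0.9 nM. Partial polarity with little elongation may appear near 0.02 nM, and occasional tip growth near 0.2 nM, although each insertion needs its own calibration.

I would add 5 nM and 1 µM before calling the upper response a plateau, because some lines keep responding that far. Any gain in expression or rescue at 1 µM would call for a titration from 1 nM upwards. I would choose the imaging dose by cell shape at five days, recentring in twofold steps if necessary, because visibly different cultures can all have transcripts near the RT-qPCR detection limit.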